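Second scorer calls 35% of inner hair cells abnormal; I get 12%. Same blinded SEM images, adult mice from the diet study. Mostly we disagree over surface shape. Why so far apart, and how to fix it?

Most likely you draw the line between normal and abnormal in different places. Inner hair cell surfaces vary with cochlear position and age, so one of you may be counting ordinary variation. In healthy FVB/NJ mice, the cuticular plate can enlarge and form a small knob by about four months, which is easily scored as swelling. Other strains may differ, so check your controls. Preparation is the next suspect, since drying can wrinkle or sink surfaces, usually affecting neighbouring supporting cells too. Tilt also changes apparent shape.

To separate these, cross-tabulate your calls cell by cell. If your 12% sits almost entirely within their 35%, you have a threshold difference. If disputes cluster in particular specimens or oblique views, check preparation and angle, then reimage or mark those cells unscorable.

Stay blinded and review about 30 disputed cells together. Write definitions with example pictures, ideally taking normal from separate control-diet mice of the same age, strain and cochlear region. Score bundle fusion, stereocilia loss and surface shape separately. Then independently test 100 fresh cells, aiming for a kappa of about 0.7 or better, before rescoring everything.

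If shape still won't agree, measure area and circularity on face-on views and make bundle damage your main outcome. Keep shape as a secondary result, because the diet could really affect it. Settle this before unblinding, analyse by mouse, and check that any diet effect holds for both scorers.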